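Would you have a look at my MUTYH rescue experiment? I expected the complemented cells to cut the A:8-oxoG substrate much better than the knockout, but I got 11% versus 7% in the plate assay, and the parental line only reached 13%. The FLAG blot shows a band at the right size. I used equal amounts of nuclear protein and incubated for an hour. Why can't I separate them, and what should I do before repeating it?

My best bet is that the assay has too little range to show a rescue. The parental line is only six points above the knockout, so 11% could be good complementation or noise. Get those two controls well apart before retesting the complemented cells.

I'd consider these causes, in order:

- Other extract proteins may be covering the substrate, particularly above roughly 0.5 µg per well without competitor DNA. There is little DNA on a plate, and MUTYH is scarce. Preincubate extract for 10 minutes on ice with herring sperm DNA (1 µg/ml final), or 0.1 to 1 µg of poly(dI-dC) or undamaged duplex per well. The dose may need adjusting for MUTYH, so check that it doesn't inhibit purified enzyme.
- There may be too little active MUTYH. It turns over slowly and has an oxidation-sensitive iron-sulfur cluster, so use fresh extract with 1 mM DTT and try two hours at 37°C.
- Excision may not be registering as cleavage. MUTYH leaves an abasic site, and endogenous APE1 won't cut it in EDTA. Finish with 0.1 M NaOH, heated as your plate allows, and check that cutting the A strand is what releases the label.

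One plate should distinguish these. Run parental and knockout extracts at 0.3, 1, 3 and 10 µg, with and without competitor. Include purified MUTYH or E. coli MutY, both alone and added to wells preincubated with knockout extract, and a normally paired duplex to show how much of that 7% is nonspecific loss.

If the purified enzyme fails alone, look at annealing and the cleavage step. If extract suppresses it, or cleavage falls as protein rises, masking is likely. If competitor relieves this, keep it in every sample and standard. If the spike works and parental activity climbs with protein, you need more or better extract.

Meanwhile, blot the nuclear extracts with a MUTYH antibody and check which isoform you cloned. A correctly sized FLAG band doesn't establish nuclear localisation, and one major isoform is mitochondrial.

Then repeat with three independent extracts per line, ideally including a catalytically dead rescue. If the window stays narrow, switch to a labelled duplex in solution and a denaturing gel, where a small amount of specific product is much easier to see.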